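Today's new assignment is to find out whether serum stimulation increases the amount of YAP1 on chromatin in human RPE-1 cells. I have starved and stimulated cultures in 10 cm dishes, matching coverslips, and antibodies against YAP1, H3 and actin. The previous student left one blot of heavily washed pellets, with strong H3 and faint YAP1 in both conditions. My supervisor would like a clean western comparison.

If I only needed nuclear versus cytoplasmic YAP1, I'd fractionate normally and confirm by staining. Harsh washes are different, since they can pull YAP1 off chromatin and erase a real difference while H3 looks perfect. The decisive step is therefore to crosslink while the cells are intact. DSP enters cells and can be cleaved later, provided I withhold reducing agents until the end.

1. I'll rinse off the medium, whose amines consume DSP, and give each dish 6 mL PBS with 1 mM DSP, fresh from DMSO, for 30 minutes at room temperature.
2. I'll quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, then rinse three times with PBS.
3. To strip away background protein, I'll lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase.
4. I'll pellet at 15,000 × g for 10 minutes at 4°C.
5. Guanidine precipitates SDS, so I'll rinse five times with 400 µL PBS, resuspend in PBS and spin at 10,000 × g for 2 minutes.
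6. I'll sonicate briefly in LDS buffer with DTT, heat at 70°C for 10 minutes and load equal cell equivalents.

Being insoluble doesn't prove binding. I'll therefore briefly sonicate a duplicate washed, unreduced pellet in 100 µL guanidine-free lysis buffer and digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, titrating by DNA release on a gel. After 30 minutes at 20,000 × g, I'll reduce and blot both fractions. I expect about half the YAP1 to be released. H3 stays pelleted, so I'll check it there.

The evidence is largely qualitative, and labs see different amounts of washout without knowing why. I need a dish without DSP, confirmation that actin is depleted, and agreement with my coverslips.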